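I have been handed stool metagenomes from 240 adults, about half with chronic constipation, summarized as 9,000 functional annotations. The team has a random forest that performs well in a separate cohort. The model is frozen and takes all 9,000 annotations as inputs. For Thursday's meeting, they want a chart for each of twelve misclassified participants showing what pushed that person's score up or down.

Correlated annotations share credit in a forest, so their ranks can shuffle between training splits. That matters when I cut each ranking at its knee and keep only what survives every split, because one miss removes a feature. For that job I would start with Gini importance averaged over about 20 forests, since SHAP can leave far fewer survivors at similar accuracy. Labs disagree on this, so I would check both metrics' selection frequencies on matching splits.

But this model is frozen with every input retained. I have no cutoff, intersection or pruning through which to lose anything. Gini also gives just one value per feature for the whole forest, which cannot explain an individual's score.

I will use SHAP as usual. I'll run the tree explainer on the twelve profiles, verify that the baseline plus the contributions equals each prediction, and draw waterfall charts. My captions will say that related annotations may share credit, and that the contributions describe the model's behavior without establishing what causes constipation.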